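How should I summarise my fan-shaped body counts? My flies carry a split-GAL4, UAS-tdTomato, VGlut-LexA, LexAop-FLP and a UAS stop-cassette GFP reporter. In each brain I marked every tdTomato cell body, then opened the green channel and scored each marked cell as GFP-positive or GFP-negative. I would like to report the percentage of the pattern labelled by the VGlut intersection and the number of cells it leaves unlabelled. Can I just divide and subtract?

Yes, both calculations are valid for your data.

That arithmetic goes wrong when the parent is counted in one genotype and the intersection in another. The flip-out reporter can then contribute cells that were never in the counted parent pattern, making the fraction too high and the remainder too low. You identified the parent cells by tdTomato and scored GFP in those very cells. Every cell in your numerator is therefore also in your denominator, and any cell that is only green enters neither.

You can proceed in the usual way.

1. For each brain, call the number of tdTomato cells P, and call the number of those cells that also carry GFP D.
2. Calculate the labelled percentage for that brain as 100 × D / P.
3. Calculate its unlabelled remainder as P − D. This should equal the number of marked cells that you scored as negative, which is a handy check on the spreadsheet.
4. Summarise the percentages and remainders across brains, giving the mean, the spread and the number of animals. If you scored the hemispheres separately, combine them first so that each fly contributes one value.
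5. Give the full genotype and your scoring rule in the methods, and report P too, so that readers know the size of the pattern.

Your proposed wording, "labelled by the VGlut intersection", describes the measurement well. Call the remainder the tdTomato-positive, GFP-negative cells, since that is what you scored. For the figure legend, you could write, "GFP was scored within tdTomato-positive cell bodies in each brain, and percentages were calculated per animal."

You need no additional crosses or correction to make that statement. The counts you already have are sufficient.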